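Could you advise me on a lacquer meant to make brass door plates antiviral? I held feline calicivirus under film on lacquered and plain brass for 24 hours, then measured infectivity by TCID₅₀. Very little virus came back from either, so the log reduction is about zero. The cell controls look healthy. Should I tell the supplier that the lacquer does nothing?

Repeat with at least three sterile plastic dishes, matching inoculum, film, time and recovery. Brass can itself inactivate virus, so tying with it doesn't show that your lacquer is inactive.

Using mean log₁₀ titres per cm², time zero minus plastic gives natural decay, and plastic minus plain brass gives the metal's activity.

If the brass is active, dry 75 µL of virus on all three surfaces in a safety cabinet, for about three hours, then titrate. Credit plain minus lacquered to the lacquer only if plain brass stays near plastic, since brass may remain active during drying.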